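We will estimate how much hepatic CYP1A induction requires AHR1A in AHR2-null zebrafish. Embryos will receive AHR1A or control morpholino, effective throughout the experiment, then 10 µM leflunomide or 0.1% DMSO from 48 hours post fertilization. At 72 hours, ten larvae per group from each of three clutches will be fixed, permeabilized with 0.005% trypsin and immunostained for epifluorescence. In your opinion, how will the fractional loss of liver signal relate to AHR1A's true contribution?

The fractional loss should be a reasonable, approximate estimate of how much hepatic induction requires AHR1A in this background. Calculate it as one minus the ratio of leflunomide-induced signal in AHR1A morphants to that in control morphants, after subtracting each group's own DMSO value.

The step worth considering is the mild trypsin treatment, since antibodies may not reach the whole liver in a 72-hour larva. However, both groups are the same age and receive the same treatment. Incomplete access should reduce their signals by a similar factor, which cancels in the ratio. It would distort the estimate only if knockdown changed permeability or control staining were barely above background, and nothing here suggests either.

Because knockdown remains effective throughout, recovery of AHR1A will not mask its contribution, and the DMSO subtraction removes basal staining and yolk autofluorescence. Use identical, unsaturated exposures, measure mean intensity within the liver, and calculate the fraction for each clutch. A loss of roughly 80% would then mean that about four-fifths of the induction depends on AHR1A.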